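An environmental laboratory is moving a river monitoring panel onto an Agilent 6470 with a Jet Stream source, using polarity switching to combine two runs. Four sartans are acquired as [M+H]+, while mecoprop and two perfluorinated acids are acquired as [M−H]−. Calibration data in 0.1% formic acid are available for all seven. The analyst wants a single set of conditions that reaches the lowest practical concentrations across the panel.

Within the linear range, peak area is A = c × V × E × T, where c is concentration, V is injection volume, E is the efficiency of forming the monitored ion, and T covers transmission and detection.

Hold c, V and T constant while changing the additive, and they cancel:

G = mean area with 1 mM ammonium fluoride / mean area with 0.1% formic acid = E(fluoride) / E(formic acid).

Solution chemistry suggests that acid should favor positive ions and fluoride negative ions. However, solution pH alone does not determine E. On a Jet Stream source, G can be about ten for most protonated sartans, whereas the herbicide and perfluorinated anions should move by only about a third. The mechanism is unsettled.

It follows that the sartans should decide the shared additive, so start with fluoride. Because the supporting evidence is narrow, measure G on this instrument. Saturation breaks the proportionality, so use replicate 2 µL injections at 5–10 ng/mL. Flush between additives and allow for shifted retention.

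Finally, G omits noise. Confirm that each sartan's weaker transition now reaches a signal-to-noise ratio of 10 at a lower concentration.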